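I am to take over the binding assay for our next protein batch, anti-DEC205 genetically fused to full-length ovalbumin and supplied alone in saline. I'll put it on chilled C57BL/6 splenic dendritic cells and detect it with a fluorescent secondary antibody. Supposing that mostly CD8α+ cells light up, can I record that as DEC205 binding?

What would make me doubt it? Chemically attached OVA257–264 gives an antibody a second way to hold on to these cells, and attached CpG does so even on a fusion. This batch, though, is whole ovalbumin expressed as part of the antibody, with no oligonucleotide on it. That format adds no cargo-mediated staining, so the straightforward reading is right. I'll run our routine isotype and secondary-only tubes, compare median fluorescence between the subsets, and enter the signal in the batch record as DEC205-specific.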